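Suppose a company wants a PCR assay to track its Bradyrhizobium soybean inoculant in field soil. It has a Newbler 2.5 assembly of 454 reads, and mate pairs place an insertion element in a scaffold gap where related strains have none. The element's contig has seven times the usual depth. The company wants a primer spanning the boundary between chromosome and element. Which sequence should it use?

Your primer depends on building that boundary correctly. Roughly seven copies went into this contig, and its tip may belong to just one location. Paste it in, and you may duplicate an overlap and target a junction that does not exist. Demand agreement to the last base, and you may reject the real join. So align locally, and accept a correctly oriented overlap above about 95% identity despite the mismatching tip. Inspect it, clip the tip, keep the unique flank, and count the shared bases once. Now design your primer.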